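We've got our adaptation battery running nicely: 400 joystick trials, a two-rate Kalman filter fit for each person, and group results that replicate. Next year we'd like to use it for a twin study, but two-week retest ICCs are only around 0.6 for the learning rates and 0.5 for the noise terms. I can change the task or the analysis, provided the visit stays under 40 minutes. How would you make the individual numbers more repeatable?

I'd put most of the effort into the schedule, because a single long perturbation tells you about learning rates mainly at its transitions.

1. Use the full visit, around 600 trials if pace allows. Include several small reversals for the fast process, one sustained block for the slow one, and runs of 15 to 20 no-feedback trials for retention and noise. Compare schedules by simulated parameter recovery.

2. Fit hierarchically, modelling both retest sessions to estimate reliability directly. Try fixing the retention factors at group values, since they trade off against learning rates. You can do this on existing data.

3. Reduce day-to-day variation with 40 practice trials, joystick calibration, and a fixed grip and speed window. Keep rotations around 10° to 15° to limit strategies that people remember at retest.

To see where the gain lies, first simulate two sessions per person with unchanged parameters and refit. ICCs near your current ones point to estimation error, so prioritise the first two steps. Much higher ones point to the third.

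If your rotation is large, also check the residuals around each person's noise-free model curve. If their variance and lag-one autocovariance both rise early in learning, try letting fast-state planning noise grow with that state's size, since a constant-noise fit counts some of it as execution noise. This may reduce bias without raising the ICCs.

Pilot the revision on about 50 people. If it still falls short, averaging two visits, where feasible, should lift 0.6 to about 0.75 and 0.5 to 0.67. Otherwise, retest a subset of twins and model measurement error, which would otherwise count as unshared environment and lower heritability.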